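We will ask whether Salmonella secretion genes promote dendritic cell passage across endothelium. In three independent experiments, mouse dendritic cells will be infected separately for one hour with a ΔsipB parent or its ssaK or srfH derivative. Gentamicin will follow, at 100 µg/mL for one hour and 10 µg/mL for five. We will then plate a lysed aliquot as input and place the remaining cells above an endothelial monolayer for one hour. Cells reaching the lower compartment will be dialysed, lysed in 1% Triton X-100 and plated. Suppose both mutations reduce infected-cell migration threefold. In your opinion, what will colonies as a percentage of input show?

The recovered percentage is approximately the fraction of infected cells that cross, multiplied by any relative change in viable bacteria per cell after the input sample is taken.

The main concern is unequal intracellular survival, particularly because ssaK loss disables the SPI-2 secretion system. Timing limits its effect. Each strain's input is measured about seven hours after infection begins, so earlier differences in uptake, killing or replication are already in the denominator. For illustration, 100,000 input colonies with 3% migration give 3,000 colonies, whereas a mutant with half that load and 1% migration gives 500 from 50,000. The percentages still differ threefold.

Only divergence during the migration hour and subsequent dialysis remains. To create or cancel a threefold effect, one strain would need to gain about 1.6 doublings on another. Intracellular Salmonella typically take hours to double, and net growth in dendritic cells is often slight, so a rough difference of 10 to 30% is more plausible. Dialysis would matter only if prolonged and warm, and should be brief or cold and matched across strains. The shared sipB deletion also limits rapid host-cell killing, while Salmonella tolerates brief exposure to 1% Triton.

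Both the ssaK and srfH derivatives should therefore give about one third of the parent's colonies as a percentage of input, for example 1% against 3%. That reduction would fairly reflect reduced migration of infected cells.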